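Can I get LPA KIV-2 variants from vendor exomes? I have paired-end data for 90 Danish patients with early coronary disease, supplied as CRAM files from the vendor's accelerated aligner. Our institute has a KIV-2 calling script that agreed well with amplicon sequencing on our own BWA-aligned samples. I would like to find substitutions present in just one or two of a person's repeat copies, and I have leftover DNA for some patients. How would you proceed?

A quick run on those CRAMs could report false variants and miss real ones. The vendor's alignment has already divided reads between KIV-2 and its nearly identical neighbors, and realigning the extracted reads cannot undo that choice. Supposedly equivalent aligners may differ by tens of F1 points. The evidence is limited and does not separate software from settings or reference, so treat any change as unvalidated.

1. Remap first, because everything else depends on it. Unless the headers confirm an identical pipeline, get raw reads, or group each entire CRAM by read name and convert it to paired FASTQ. Align everything to the whole genome with your institute's validated aligner, version, options, and reference. Skip this only if a subset processed both ways gives matching calls.

2. Extract within strict KIV-2 boundaries, keeping multimapping reads. Taking the whole gene ruins accuracy.

3. Choose the region per patient. About a fifth of Europeans lack KIV-2B, and in them the reference's KIV-2B unit attracts foreign reads. Count LPA reads containing a short motif spanning the T allele at position 86 of KIV-3 exon 1. Set the threshold at the mean plus two standard deviations of counts in comparably sequenced known noncarriers. Above it, extract the whole repeat. Otherwise, omit the first-exon region of the KIV-2B unit, the third copy in transcription direction. This marker is imperfect and established only in Europeans.

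4. Realign to one unit and call variants at fractions down to about 1%.

5. Use your leftover DNA for repeat-specific amplicon sequencing. Calculate F1 = 2TP/(2TP + FP + FN) from true positives, false positives, and false negatives, separately by provider and subtype. KIV-2B variants at exon 1 positions 14, 41, and 86 should have similar fractions. Finding them in nearly everyone suggests misassigned reads.

The calls will not tell you which copy carries a variant.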